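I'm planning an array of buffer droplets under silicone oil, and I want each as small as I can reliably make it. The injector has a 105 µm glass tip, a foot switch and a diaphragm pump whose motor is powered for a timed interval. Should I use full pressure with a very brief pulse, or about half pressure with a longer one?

Your pump has to build pressure afresh for each drop. When a rising force must pass a threshold, a slow rise tends to make the onset uncertain, and allowing enough time for every attempt to succeed makes the output larger. That probably happens at your tip, where surface tension holds the buffer back while the motor gathers speed. Half pressure sounds more delicate, but it is likely to leave you with either missed shots or oversized drops.

Take the first option. Full pressure for 10 ms or less gives about 25 nL on this kind of injector, while lower settings roughly double the stable minimum. Begin at 10 ms with the bare needle, and trim 1–2 ms at a time, measuring several drops per setting. Once they become erratic, go back one step and make your array there.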